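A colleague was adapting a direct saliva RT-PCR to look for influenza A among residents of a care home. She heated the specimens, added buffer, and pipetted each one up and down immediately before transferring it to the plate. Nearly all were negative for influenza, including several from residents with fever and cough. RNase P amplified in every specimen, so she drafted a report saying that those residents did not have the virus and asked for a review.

That report could clear infected residents. Mixing at transfer can delay or abolish viral amplification, probably by carrying over inhibitory particles. She should let the heated, buffered tubes stand for at least five minutes and retest only the supernatant. Some specimens may still lose viral signal despite normal RNase P, so symptomatic residents who test negative need RNA extraction or a swab. Evidence for settling is mixed and comes from SARS-CoV-2, so she should check it by comparing mixed and settled portions of individual negative salivas spiked with inactivated influenza virus.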